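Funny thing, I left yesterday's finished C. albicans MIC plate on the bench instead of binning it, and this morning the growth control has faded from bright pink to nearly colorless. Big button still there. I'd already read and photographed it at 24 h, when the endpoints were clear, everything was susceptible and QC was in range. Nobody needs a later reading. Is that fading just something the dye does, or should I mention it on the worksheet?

That's just something the dye does. Growing yeast reduce blue resazurin to pink resorufin, and with more time they reduce that further to colorless dihydroresorufin. The growth control tends to fade first because it has plenty of active cells and little oxygen left, so the big button fits perfectly.

Your 24 h reading stands, and there's no need to mention the fading on the worksheet, since it happened after the test was finished with clear endpoints and QC in range. Keep the photograph with the record and put the plate in the biohazard waste as usual.

If you ever see a colorless well at the proper reading time, look for a button before scoring it, because heavy growth can take the dye past pink.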